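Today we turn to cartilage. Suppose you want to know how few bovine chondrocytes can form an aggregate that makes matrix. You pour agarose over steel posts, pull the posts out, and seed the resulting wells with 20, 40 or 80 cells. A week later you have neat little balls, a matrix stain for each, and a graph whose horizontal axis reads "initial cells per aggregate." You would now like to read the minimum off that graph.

Before you do, ask where the numbers on that axis came from. They describe what you meant to pipette. Between the pipette and the aggregate lies a wall, and you may have torn it when you pulled out the posts. Agarose is non-adhesive, yes, but a cell needs no adhesion to sit in a crack. Perhaps one cell in ten stays behind, perhaps one in two. Polishing the posts may do little, and waiting a few days leaves most trapped cells where they were. Your apparent minimum could therefore be double the true one.

Those figures are rough and thinly supported, so you must get your own. Begin by counting what comes out in about ten trial dispenses, stirring as you go. Now comes the part I most want you to remember. At a stated starting time, take several wells from each casting and image them from top to bottom. Fluorescent cells in spare wells are easiest to spot. Subtract all the cells outside the aggregate from the number delivered, and you have the value that belongs on your axis. Divide it by the number delivered, and you have the fraction collected. Check a few early aggregates by counting nuclei. Then publish both the seeded and measured values, with standard deviation, number of wells and time. If you never measured incorporation, say so.

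What if collection is poor or inconsistent? You can let air do the shaping. Each well of a 96-well plate gets 100 µL of 1.5% agarose at 40 °C. Through a flat-tipped needle with a 260 µm bore, centered 3 mm overhead, you blow filtered 25 °C air for 30 seconds at about 10 L/min. Balance flow against distance until you get a steady dimple without sloshing. Then watch your chondrocytes settle. It should take minutes, and stragglers suggest a flawed surface.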